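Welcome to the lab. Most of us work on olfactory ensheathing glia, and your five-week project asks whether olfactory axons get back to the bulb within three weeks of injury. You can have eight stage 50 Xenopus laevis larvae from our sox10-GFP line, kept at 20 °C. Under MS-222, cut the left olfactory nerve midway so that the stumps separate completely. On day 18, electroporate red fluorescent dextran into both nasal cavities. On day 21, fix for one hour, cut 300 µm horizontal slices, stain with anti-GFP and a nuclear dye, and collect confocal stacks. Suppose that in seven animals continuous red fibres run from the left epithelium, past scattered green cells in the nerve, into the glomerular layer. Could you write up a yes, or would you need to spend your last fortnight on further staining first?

A yes requires that the red fibres be olfactory axons and that they reached the bulb after the cut. Spared axons would be the most serious alternative, but the stumps were completely separated. Remnants of the old distal nerve are no better an explanation. Those segments lost their cell bodies 18 days before any dye arrived, and would have degenerated with no route by which to fill from the nose.

Could the label belong to something else? Dextran in the nasal cavity enters epithelial cells during the pulses and is then confined to their cytoplasm. Supporting cells may take it up, but the sensory neurons are the cells with processes extending to the glomeruli. Glia or macrophages that swallowed labelled debris would show puncta or short profiles, not continuous fibres from epithelium to bulb. Dye from the right nostril could label fibres crossing centrally, but it cannot explain fibres traced from the left epithelium along the left nerve.

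The scattered green cells might invite further staining, since sox10 expression alone does not establish their exact identity or their role in repair. However, the question concerns where the axons end up, and that holds whatever those cells are. Likewise, synaptic markers would address whether connections have formed, which goes beyond arrival. The axons probably come from newly generated neurons, as is normal in olfactory repair, so the wording should not imply that the severed axons themselves regrew. A general neuronal stain would add little, because it says less about a fibre's origin than the tracing already does.

The result can be written up as a yes, with high confidence and no further staining. In seven of eight larvae, axons from the olfactory epithelium had reached the glomerular layer within 21 days of complete transection.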